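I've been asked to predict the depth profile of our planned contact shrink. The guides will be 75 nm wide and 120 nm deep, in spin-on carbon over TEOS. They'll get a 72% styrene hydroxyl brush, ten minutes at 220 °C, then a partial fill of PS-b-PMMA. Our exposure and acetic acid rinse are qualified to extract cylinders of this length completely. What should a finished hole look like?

I'd normally fret about PMMA left in the cylinder, but the qualified rinse covers that. What bothers me is that I'm picturing a uniform lining in a cavity made of two substances. A coating's composition doesn't guarantee how it behaves on each. And if the bottom attracts the removable block, that block can spread across it, dragging its tethered partners into a layer overhead. Attraction needn't mean connection.

For me the bottom is TEOS, the removable block is PMMA, and the partner is PS, which acetic acid won't touch. If I drew a shaft running down to a few nanometres of brush, I'd be promising far too deep a hole, and top-down images wouldn't correct me.

So my prediction is a blind hole over tens of nanometres of polymer, mostly a PS plug. This brush treatment makes the carbon PS-wetting but can leave TEOS PMMA-wetting. Thinner grafting on oxide might explain that, though it's unmeasured.

I'll prepare carbon and TEOS coupons, with and without brush, and anneal lamellar PS-b-PMMA on them at 1.25 times its period. With PS at the free surface, islands on brushed carbon and holes on brushed TEOS would support my prediction, and bare oxide will be my PMMA-wetting reference. Then I'll get a TEM cross-section of developed guides, and use that thickness to time a directional oxygen etch ahead of the oxide etch.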